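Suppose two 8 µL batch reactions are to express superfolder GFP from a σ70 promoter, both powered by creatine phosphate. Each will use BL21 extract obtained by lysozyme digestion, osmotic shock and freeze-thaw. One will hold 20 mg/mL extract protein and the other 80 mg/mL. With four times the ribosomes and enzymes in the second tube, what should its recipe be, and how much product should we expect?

Quadrupling extract at fixed nucleoside triphosphate (NTP) concentration leaves a quarter as much added nucleotide per enzyme. The pool then probably drains sooner, starving energy regeneration. Instead of quadrupling, yield falls by about 80%.

The optimal dose rises with extract, though less than proportionally here. Doubling NTPs roughly triples yield, and tripling them adds no more. Relative to dilute output, 0.2 × 3 gives roughly 0.6.

Extra NTPs inhibit dilute reactions, so double them only in the dense tube, to 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP.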